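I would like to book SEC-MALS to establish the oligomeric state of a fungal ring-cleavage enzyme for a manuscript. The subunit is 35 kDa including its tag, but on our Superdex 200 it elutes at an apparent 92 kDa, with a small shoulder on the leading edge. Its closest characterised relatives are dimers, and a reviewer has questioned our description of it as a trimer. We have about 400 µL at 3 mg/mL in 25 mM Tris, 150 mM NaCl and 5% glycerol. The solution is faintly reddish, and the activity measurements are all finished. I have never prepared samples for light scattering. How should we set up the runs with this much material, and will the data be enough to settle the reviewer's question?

Yes, SEC-MALS should settle it. It measures mass independently of shape to about 5%, easily distinguishing a 70 kDa dimer from a 105 kDa trimer.

Equilibrate a Superdex 200 Increase 10/300 overnight in your current buffer, filtered at 0.1 µm, and bring a litre. Spin the sample at 16,000 g for ten minutes. After a BSA standard, inject 100 µL each at 3, 1 and 0.3 mg/mL, leaving enough for repeats. Use refractive index for concentration, since the chromophore may inflate A280. Faint colour should barely affect scattering.

Analyse the shoulder separately, as larger species bias the mass upwards. Show the reviewer molar mass across the main peak at each loading. A constant value establishes the state, while one rising with concentration suggests reversible association, best resolved by analytical ultracentrifugation.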